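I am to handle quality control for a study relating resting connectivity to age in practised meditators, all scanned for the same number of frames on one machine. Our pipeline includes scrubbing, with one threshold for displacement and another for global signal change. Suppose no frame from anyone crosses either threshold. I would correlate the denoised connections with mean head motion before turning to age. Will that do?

When scrubbing takes different amounts from different people, connectivity can follow that loss despite passing on mean motion. Here, though, everyone would have zero frames scrubbed and a retained proportion of one. Constants cannot explain differences between people, and correlations with them are undefined. Mean motion still varies, and it covers the entire run. I will correlate it with each denoised connection, compare the distribution with a null from permuted participants, and move on to age if the overlap exceeds the customary 95%.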